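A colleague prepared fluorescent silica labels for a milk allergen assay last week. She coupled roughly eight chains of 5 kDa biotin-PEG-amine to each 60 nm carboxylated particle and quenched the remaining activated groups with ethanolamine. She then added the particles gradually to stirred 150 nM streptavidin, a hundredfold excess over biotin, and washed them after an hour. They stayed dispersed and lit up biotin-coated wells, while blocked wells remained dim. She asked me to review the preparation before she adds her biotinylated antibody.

Most people would begin with excess streptavidin, an hour's incubation and a thorough wash, and that is the right choice for these particles.

The recipe becomes unreliable when a handful of biotins sit within a dense PEG brush whose chains are as long as their tethers. The end groups are then hidden for most of the time, and association can be ten thousand or more times slower than in solution. Such a coating calls for shorter background chains, because even a generous excess can leave the majority of particles without protein.

Her surface has no such brush. Its only polymer is the eight or so tethers, widely spaced over a 60 nm sphere, and the ethanolamine between them is far too small to cover a biotin on a 5 kDa chain. Adding particles to stirred protein was a sensible way to limit bridging, and the dim blocked wells support reading her signal as specific binding.

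I told her to keep the batch and add the antibody as planned.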